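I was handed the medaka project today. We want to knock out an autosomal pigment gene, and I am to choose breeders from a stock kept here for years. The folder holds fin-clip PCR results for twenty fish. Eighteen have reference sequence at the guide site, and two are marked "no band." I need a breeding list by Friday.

Those blanks could be genotypes. A deletion covering a primer site would give no band in homozygotes, while carriers would give perfect sequence from their remaining copy. So I cannot yet call the eighteen wild type.

I will repeat the blanks alongside a neighboring exon and an unlinked DNA-quality control. Whatever they show, I will run digital PCR on every prospective breeder, comparing the target exon with a single-copy autosomal reference. A ratio near 0.5 marks a carrier. Only fish with normal sequence and a ratio near 1 go on my list.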